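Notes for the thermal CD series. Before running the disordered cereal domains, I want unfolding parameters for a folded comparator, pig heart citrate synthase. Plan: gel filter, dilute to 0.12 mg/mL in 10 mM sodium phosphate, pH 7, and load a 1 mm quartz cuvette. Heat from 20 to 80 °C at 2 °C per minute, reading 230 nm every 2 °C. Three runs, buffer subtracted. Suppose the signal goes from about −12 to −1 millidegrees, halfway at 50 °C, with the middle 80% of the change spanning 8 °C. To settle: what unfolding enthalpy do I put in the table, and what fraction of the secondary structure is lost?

Let's start with what the arithmetic would give. For a two-state transition, going from 10% to 90% unfolded changes ln K by about 4.4. With a midpoint of 323 K and a width of 8 K, we get a van't Hoff enthalpy of roughly 480 kJ/mol. The signal falls by 11 parts in 12, or about 92%. But the first number assumes that folded and unfolded protein are in equilibrium, and the second assumes that the protein stays dissolved in the beam.

Citrate synthase is a poor fit to both assumptions. It is a large dimer that aggregates irreversibly from the low to mid forties Celsius, which is why it serves as a standard chaperone substrate. Our 0.12 mg/mL is ample for that, and although low salt may slow clumping, we cannot expect it to make unfolding reversible. As aggregation removes unfolded molecules, the midpoint and width come to reflect reaction rates and our 2 °C per minute ramp. Three runs could agree beautifully without measuring an equilibrium.

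Now look at the endpoint. Soluble heat-denatured proteins usually retain appreciable negative ellipticity at 230 nm, so −1 millidegree suggests that aggregates are scattering light, flattening the absorption or settling out. Buffer subtraction corrects none of this. Even in a clear solution, one wavelength on the flank of the helix band would not give us a structural fraction.

So we should enter neither an unfolding enthalpy nor a fraction of structure lost. We can report an apparent midpoint of 50 °C and a 92% loss of signal at 230 nm, with the concentration, buffer and scan rate. To document the expected irreversibility, we inspect the detector voltage, cool and rescan, and measure soluble protein after spinning. For a thermodynamic comparator, we should switch to something like ribonuclease A, under conditions where we confirm that it refolds.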